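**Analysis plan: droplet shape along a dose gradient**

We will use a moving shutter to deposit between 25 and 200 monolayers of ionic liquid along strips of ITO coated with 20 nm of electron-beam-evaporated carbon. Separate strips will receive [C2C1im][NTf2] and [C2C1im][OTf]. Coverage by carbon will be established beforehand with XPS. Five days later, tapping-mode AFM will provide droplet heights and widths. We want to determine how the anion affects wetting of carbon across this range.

A quick fit along each whole strip could credit the anion or dose with a change that really reflects a different surface under the droplets. Carbon that passes XPS can open after dosing. ITO is uncovered at 200 monolayers of the NTf2 liquid and already shows at 100 with the OTf liquid. These are visual SEM findings with no established explanation, and they do not give exact thresholds. Measuring shapes by AFM does not remove the problem.

**Controls.** Each liquid will also be deposited on bare ITO with the same gradient. One coated strip will receive identical handling and storage without liquid.

**Inspection.** Before fitting shapes, we will examine gaps, pinholes and coating edges by high-magnification SEM on companion strips, beginning at the highest dose. We will flag texture resembling the bare support and small droplets lying in gaps between larger ones. The coating directly beneath droplets will remain unseen.

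**Confirmation.** We will measure AFM steps at flagged sites and compare their depth with the coating thickness. Stronger indium XPS signal after dosing will also count as confirmation. Lack of an increase will not rule out damage, because the liquid can attenuate that signal.

**Dose range.** If the undosed strip also has openings, we will correct the coating or handling and remake the samples. If only dosed strips have them, we will move toward lower doses and image again. For NTf2, 100 monolayers is a workable first candidate. No safe dose has been identified for OTf, so its candidates will lie below 100.

**Comparison.** Edges and damaged regions will be excluded. Because dose itself affects droplet formation, we will pair positions of equal dose and compare anions only where both coatings are intact. If no such pair exists, we will prepare a lower gradient before drawing any conclusion about carbon.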